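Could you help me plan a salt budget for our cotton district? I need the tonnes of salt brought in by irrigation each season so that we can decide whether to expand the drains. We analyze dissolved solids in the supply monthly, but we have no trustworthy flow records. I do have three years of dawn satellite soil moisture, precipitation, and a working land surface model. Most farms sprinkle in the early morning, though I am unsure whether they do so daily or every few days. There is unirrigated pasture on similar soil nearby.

Your salt load scales directly with the water estimate, so first ask the growers for their hours and days. A model watered in pulses can hold more moisture on average than one given the same amount nonstop, quite apart from when you sample it. Assume nonstop delivery for daily morning sprinkling and you could infer about 50% too much water and salt. It takes only 0.01 cm³/cm³ to shift the answer by 20% or more.

Here is the order I would work in.

1. Find out how much this matters on your soil, as other labs have had mixed results. Feed identical totals through daily, every-few-days, and nonstop schedules, comparing mean moisture at overpass. Raise and lower the total for S = Δmoisture/Δirrigation. Dividing actual-schedule minus assumed-schedule moisture by S approximates your error.
2. Make every ensemble member follow the growers' timetable. If you cannot pin it down, do a full retrieval for each credible one.
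3. See whether model and satellite disagree over the pasture. Please don't rescale the cotton readings to the unirrigated model's climatology, or you will lose the irrigation signal.
4. Pick about 100 trial amounts per window. Keep their range reasonably balanced around likely use, since excess room at the top turns noise into overestimation, particularly with much rain.
5. Try windows of 16–24 days. With fewer than about 10, starting wetness tends to decide the fit.
6. Score members by exp(−Σ(observed − simulated)²/(2σ²)) across the window, using your observation error standard deviation for σ. Scale the scores to sum to one, compute weighted mean water input, remove measured precipitation, and resample states to move forward.
7. Rehearse on simulated seasons, with both true and false timetables, to choose your window. Look at the error in the total, because weekly agreement can be superb while the sum is badly inflated.

Then multiply irrigation in millimeters by dissolved solids in mg/L and by 0.00001 to get tonnes per hectare. Multiply by irrigated area, and give the drainage planners the spread across timetables.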